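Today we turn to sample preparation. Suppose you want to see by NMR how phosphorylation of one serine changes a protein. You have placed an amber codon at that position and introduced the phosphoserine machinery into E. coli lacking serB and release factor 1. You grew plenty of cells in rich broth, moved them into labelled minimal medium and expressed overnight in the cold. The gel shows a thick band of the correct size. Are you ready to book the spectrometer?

If you say yes, you may spend a week measuring a protein in which nine molecules out of ten have no phosphate. Think about the ribosome waiting at that amber codon. With release factor 1 present, failure to deliver phosphoserine mostly gives a truncated chain, which is why dense cultures are reasonable in those hosts. Remove the factor, and a near-cognate tRNA supplies something like glutamine. Your failures now sit in that same thick band, and no phosphatase inhibitor will rescue them.

So change how you grow the cells. Put one volume of uninduced overnight culture into a hundred of complete labelled medium, such as Celtone complete. Add 1 mM IPTG when the OD600 reaches 0.6–0.8, with no concentration step. Stay at 37°C, where you can hope for 80–90% phosphoprotein, unless insolubility pushes you towards 25°C.

That figure has narrow support, so try your own protein unlabelled at 25, 30 and 37°C. On a Phos-tag gel with an unphosphorylated control, divide the shifted intensity by shifted plus unshifted. Let that fraction decide ahead of yield, and confirm the labelled batch by Phos-tag and mass spectrometry.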